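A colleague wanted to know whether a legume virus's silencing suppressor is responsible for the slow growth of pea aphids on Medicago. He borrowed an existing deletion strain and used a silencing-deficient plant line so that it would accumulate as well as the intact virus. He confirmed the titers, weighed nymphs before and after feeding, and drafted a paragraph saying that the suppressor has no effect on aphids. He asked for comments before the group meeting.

The titer check is useful, but the conclusion goes beyond what weighing can show. An aphid that eats little and one that eats harmful sap can end up the same size. The plant mutation might let the suppressor cause toxicity while the deletion strain causes deterrence, concealing a real effect.

He should run mock, intact and deletion treatments on both normal and mutant Medicago. For at least 24 day-old nymphs per treatment, he should calculate ln(final weight/initial weight)/days over five days, move them to healthy normal plants, and measure growth again. Recovery means regaining the growth rate of transferred mock controls from the same genotype. About 15 separate adults per treatment should provide 12-hour electrical penetration graphs.

Reduced phloem intake with recovery points to deterrence, while sustained intake without recovery points to toxicity. Other patterns settle nothing.

The decisive comparison is with intact virus in normal Medicago. If the deletion strain recreates that mechanism in the mutant, the suppressor is not required to trigger it. Evidence for such switching comes from Arabidopsis, so these assays must establish whether it happens here.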